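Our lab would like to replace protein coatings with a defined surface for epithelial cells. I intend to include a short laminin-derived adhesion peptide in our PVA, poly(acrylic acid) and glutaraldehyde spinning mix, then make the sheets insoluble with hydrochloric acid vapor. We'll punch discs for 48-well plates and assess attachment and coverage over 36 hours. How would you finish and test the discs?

Attachment on these discs depends on the peptide that stays in them, and insoluble fibers can still release it. With an ordinary water soak, it drains away over roughly a day, leaving a normal-looking sheet on which cells cluster or let go.

Use 1 M NaOH as the first bath after the acid vapor, for 12 hours at room temperature. Follow with medium washes until the pH no longer drifts from normal. Adhesion improves because the peptide is retained, although what anchors it is unknown. Raising the peptide concentration won't do the same job.

This works for several short peptides, but yours needs to tolerate alkali, so begin with one test plate. Include peptide and plain discs, each soaked for 12 hours in either NaOH or water and brought to the same pH. Several hours after seeding, shake at 50 rpm for 10 minutes to dislodge loose cells, then measure the rest. Switch to the treated peptide discs if they hold more cells than both their water-soaked counterparts and the treated plain discs.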